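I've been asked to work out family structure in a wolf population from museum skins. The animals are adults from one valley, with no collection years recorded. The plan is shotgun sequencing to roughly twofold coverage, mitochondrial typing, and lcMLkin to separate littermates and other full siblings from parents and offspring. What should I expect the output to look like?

I'll be compressing whole genomes into a point per pair, with no dates to check against. Points can form neat groups while individual members are misassigned, since neatness says little about any one estimate.

I expect groups near zero and 0.25 in k0, the fraction unshared by descent. An overestimate would make a breeding female her daughter's sister. Ancient human parent–offspring pairs can fall among siblings even beyond 500,000 SNPs each. With the cause unknown, I can only suspect the same of skins.

So before assigning any generations, I'll plot pseudo-haploid mismatch along the chromosomes, widening 1 Mb windows until noise is well below a quarter of the unrelated rate, b. Parent and offspring should hover at 0.75b, and siblings should switch among 0.5b, 0.75b and b. If imputation proves reliable for these wolves, shared segments should span nearly all the autosomes or about three quarters, respectively. I'll check runs of homozygosity for inbreeding, and record unclear pairs simply as first-degree relatives.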